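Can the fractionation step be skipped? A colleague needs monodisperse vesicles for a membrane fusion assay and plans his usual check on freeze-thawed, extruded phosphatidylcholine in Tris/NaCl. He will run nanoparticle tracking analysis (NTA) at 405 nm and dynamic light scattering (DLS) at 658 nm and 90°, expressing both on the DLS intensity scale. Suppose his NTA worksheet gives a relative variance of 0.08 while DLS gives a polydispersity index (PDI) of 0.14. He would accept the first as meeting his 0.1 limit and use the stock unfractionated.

For extruded phosphatidylcholine vesicles, an NTA distribution converted to intensity weighting with a thin-shell model typically has a relative variance about 40% lower than PDI. A value of 0.08 is thus about what a stock with a PDI of 0.14 would give, and it provides no grounds for skipping fractionation. The conversion also does little to align the mean diameters.

He should return to the tracks, remove the short ones and estimate the number distribution by iterative maximum likelihood. The fit starts uniform and ends when chi-squared between measured and predicted mean squared displacement histograms shifts by less than 1%. Without reweighting, he should compare its mean with the DLS diameter and its variance divided by squared mean with PDI. This is an empirical cross-check rather than a measurement of true width, and on average it roughly halves the disagreement.

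He should expect the recalculated value to lie nearer 0.14. On the supposed readings, the stock has not met his limit, and fractionation should stay in the protocol.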